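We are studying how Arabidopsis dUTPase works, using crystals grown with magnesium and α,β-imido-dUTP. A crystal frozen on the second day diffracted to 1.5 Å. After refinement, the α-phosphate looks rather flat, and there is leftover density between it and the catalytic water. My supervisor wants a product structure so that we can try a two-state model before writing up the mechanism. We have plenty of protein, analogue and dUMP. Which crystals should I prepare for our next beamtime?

Best answer: Repeat the analogue co-crystallization exactly, and let those crystals sit until hydrolysis is over. Do not top up the analogue, because that can keep substrate in the site.

The way product arrives matters. When made in place, its inverted phosphate can hold the new oxygen on the line of attack, even after density for magnesium and the leaving group has gone. Soaked dUMP can settle into a shifted, rotated position that leaves this spot vacant. A two-state model built on it would miss your peak and tempt you toward five-coordinate phosphorus.

Assay drops for the first-order rate constant k, and harvest at several ages around and beyond 3/k. Accept crystals whose omit maps lack the β- and γ-phosphates but show a clear monophosphate. Build that phosphate starting from a ligand-free model.

Against your second-day data, refine substrate at q and this product at 1 − q, both tetrahedral, estimating q from the leaving group. Their average can look flat. The precedent is a single enzyme, so also soak dUMP into apo crystals. If the poses agree, use either.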